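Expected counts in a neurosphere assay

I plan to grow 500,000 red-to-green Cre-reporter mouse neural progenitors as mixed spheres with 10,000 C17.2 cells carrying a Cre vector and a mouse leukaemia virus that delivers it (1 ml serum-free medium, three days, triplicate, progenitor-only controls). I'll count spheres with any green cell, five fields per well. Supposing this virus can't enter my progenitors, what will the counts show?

If the virus can't enter, a progenitor has to turn green some other way, so I need to ask what separates the mixed wells from the controls. Spontaneous reporter recombination is very rare and should occur equally in both, so that cancels. The donor cells don't cancel, because only the mixed wells contain Cre, and three days packed into spheres gives plenty of contact.

Fusion is the most credible route, since a donor fused with a progenitor would bring Cre and reporter together. Scoring any green cell also lets one event mark a whole sphere. How many events would it take to matter? At roughly 100 to 200 cells per sphere, I'd have a few thousand spheres, so making 5% positive needs 100 to 250 events, or one to two per hundred donors seeded. Spontaneous fusion is usually far rarer. Even a rough, generous allowance of one per thousand donors gives ten spheres per well, perhaps a few dozen with donor growth, and five fields sample only a fraction of them. Viral envelope could promote fusion, but that relies on the same receptor interaction as entry.

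Could Cre simply leak across? It isn't secreted, is too large for gap junctions, and reaches the nucleus inefficiently from vesicles or engulfed debris. I'd expect that to add very little.

So I expect red spheres with green counts at or near zero, essentially like the progenitor-only controls. An occasional positive sphere is possible, probably well below 1%, but it wouldn't resemble substantial infection.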